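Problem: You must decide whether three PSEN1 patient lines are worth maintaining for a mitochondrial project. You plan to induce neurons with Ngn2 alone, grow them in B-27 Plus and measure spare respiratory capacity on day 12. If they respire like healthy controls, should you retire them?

Presenilin-mutant neurons can look normal at day 12 in antioxidant-rich medium yet fall behind controls in a B-27 minus antioxidants recipe. The gap appears by day 20 with Ngn2 alone, or day 12 with miR-9/9* and miR-124 co-induced. Laboratories report mixed outcomes, so test your own lines.

Divide mutants and controls between both media on day 5. On days 12 and 20, count cells and calculate maximal over basal respiration, subtracting non-mitochondrial consumption from each. Adopt the recipe if it repeatably exposes or enlarges a deficit with controls still healthy. Keep all three lines until then.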